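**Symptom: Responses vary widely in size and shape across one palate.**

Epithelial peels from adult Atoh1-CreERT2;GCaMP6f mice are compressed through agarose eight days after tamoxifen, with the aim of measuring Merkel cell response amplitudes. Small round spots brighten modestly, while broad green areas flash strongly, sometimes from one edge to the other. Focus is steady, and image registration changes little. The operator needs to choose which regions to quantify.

**Likely cause:** The broad areas are probably non-Merkel epithelium. Such cells can account for most Atoh1-CreERT2 labeling in the adult mouth and give large, spreading responses to compression. Choosing the strongest signals therefore favors the wrong cells.

**Check:** Immunostain a whole mount for GFP and keratin 8 (K8), which marks Merkel cells. Work out what proportion of the GFP-positive area is also K8-positive. If it is low, green fluorescence cannot identify a responder. Experience with this problem covers few conditions, and a cross with almost entirely K8-positive label remains usable.

**Fix:** Replace a failing driver with VGLUT3-Cre and confirm its K8 overlap. Raising the tamoxifen dose is unlikely to cure the problem. Draw one region per cell body, roughly 9–12 µm in diameter, and leave out irregular patches and cells that fail to recover. For gingival samples, accept clustered cells only. Quantify background-corrected (F − F0)/F0, where F0 is the prestimulus level.

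**Existing data:** Attribute the responses to labeled epithelial cells, reserving the Merkel name for responders individually shown to express K8.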